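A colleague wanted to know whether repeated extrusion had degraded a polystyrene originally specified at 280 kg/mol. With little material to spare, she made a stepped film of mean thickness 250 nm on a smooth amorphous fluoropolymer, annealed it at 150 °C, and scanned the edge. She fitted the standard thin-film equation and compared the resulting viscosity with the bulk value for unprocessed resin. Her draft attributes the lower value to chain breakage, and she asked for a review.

Repeat the anneal with an identical film on bare silicon alongside, and take the viscosity from that film. On the fluoropolymer, polystyrene above roughly 100 kg/mol has a slip length b of 300–350 nm even during slow levelling. This plateau scales with monomer size times the monomer count between entanglements, and only short chains slip by tens of nanometres. A no-slip fit divides the true viscosity by approximately 1 + 3b/h₀, which is about five at her thickness h₀. Undamaged resin would therefore look degraded too, however well the curve fitted.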